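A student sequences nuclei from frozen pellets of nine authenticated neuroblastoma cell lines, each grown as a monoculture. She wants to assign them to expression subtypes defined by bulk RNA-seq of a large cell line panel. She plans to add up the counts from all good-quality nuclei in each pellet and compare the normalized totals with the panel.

**When can adding all nuclei give the wrong subtype?** It can when normal cells are present and pull the profile toward references rich in similar cells. Neoplastic-only sums are then the default.

**Does that apply to her pellets?** It does not, because cancer monocultures contain no normal cells.

**What should she do?** She should sum all good nuclei as planned, normalize, correct for platform and assign subtypes. Labs report mixed success with such assignments, so she should check subtype markers and any bulk profiles of the same lines.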